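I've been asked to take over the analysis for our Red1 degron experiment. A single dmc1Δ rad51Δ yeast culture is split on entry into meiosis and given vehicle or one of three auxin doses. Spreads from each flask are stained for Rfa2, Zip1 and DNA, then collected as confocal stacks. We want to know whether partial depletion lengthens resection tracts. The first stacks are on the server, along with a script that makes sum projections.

Normally I would project each stack and total its Rfa2, but that would mix chromosomal signal with RPA clumps in DAPI-poor pockets. Less Red1 means more frequent clumps, and they arise without resection. Splitting one culture won't protect me, because the treatment itself could drive the artifact.

My essential control is the degron in rad50S, at every dose, giving breaks that remain unresected. From its stacks I'll fix size and weak-DAPI limits for clumps, then analyze all flasks blind, using Zip1-positive nuclei sampled before spindles separate.

For each dose, I'll tally clumps across at least 100 nuclei. Every one of those nuclei also contributes a chromosomal value, which is Rfa2 summed over chromatin voxels outside clumps, less voxel count times background per voxel.

I am extrapolating from dosage mutants with an unproven correction. I'll distrust it if rad50S stays well above baseline or the trend depends on my limits. Tract length itself must come from hotspot Southerns, so I'll save DNA from each flask and assess break levels separately.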